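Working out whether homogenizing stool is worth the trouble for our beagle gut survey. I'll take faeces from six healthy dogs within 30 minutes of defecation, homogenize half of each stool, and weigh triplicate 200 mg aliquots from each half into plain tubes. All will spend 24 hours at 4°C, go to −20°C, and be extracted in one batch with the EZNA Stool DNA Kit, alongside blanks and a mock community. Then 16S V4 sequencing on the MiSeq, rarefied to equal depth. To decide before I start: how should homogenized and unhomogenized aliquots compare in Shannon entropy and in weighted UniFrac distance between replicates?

Shannon entropy should be about the same in homogenized and unhomogenized aliquots, with perhaps slightly less scatter after mixing. Weighted UniFrac distances between replicates should be smaller after homogenizing, probably modestly, and under either treatment they should be well below distances between dogs.

Stool is patchy, with surface, core and successive segments differing somewhat in their proportions of taxa. Mixing averages those patches, so replicates converge towards the floor set by extraction, PCR and read sampling. However, 200 mg already holds billions of bacteria, and the same dominant taxa generally occur throughout. Mixing may add a few rare taxa to an aliquot, but these contribute little to Shannon entropy or to an abundance-weighted distance.

The day at 4°C without preservative should not upset the comparison. Growth is slow at that temperature, and both halves share the same storage, freezing and extraction.

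For the analysis, I will average the three Shannon values and the three pairwise distances within each half, then compare treatments within each dog. That gives six paired observations, so a small gain in reproducibility may not reach significance. I will judge its practical size against the distances between dogs.

For a survey of broad community differences among beagles, I expect unhomogenized aliquots to be adequate. Homogenizing would be worth the effort mainly for subtle changes within a dog or for scarce taxa.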